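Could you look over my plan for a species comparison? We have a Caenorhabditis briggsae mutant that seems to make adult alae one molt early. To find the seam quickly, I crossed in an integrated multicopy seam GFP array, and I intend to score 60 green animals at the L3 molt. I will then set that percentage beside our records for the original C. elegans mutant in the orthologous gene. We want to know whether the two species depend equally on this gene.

Score your original, nonfluorescent C. briggsae mutant first. As planned, the comparison changes both species and transgene, and either could produce a difference.

In C. elegans lin-42 nulls, the standard seam marker scm::gfp nearly abolishes precocious alae, and mlt-10::gfp removes most of them. Yet elt-5::his-24::mCherry, also hypodermal, leaves them largely intact. That evidence is limited to one allele, so whether your array interferes in C. briggsae needs its own test.

Hatch marked and unmarked mutants onto plentiful food in parallel, and follow individuals through their molts to establish a reliable L3 molt landmark. Under DIC, which shows alae without fluorescence, classify each animal as having absent, partial or complete alae. Compare the strains with Fisher's exact test, once for any alae and once for complete alae. Twenty per strain will expose a gross loss, but estimating a frequency near one half within ten percentage points takes about 100.

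Base the species comparison on unmarked mutants of both species. If the array shifts the scores, reserve it for counting cells.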